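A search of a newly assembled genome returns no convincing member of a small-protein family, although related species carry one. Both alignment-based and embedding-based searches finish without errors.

Most likely the gene is present but missing from the protein set both searches used, as annotation often skips small genes. Run tblastn against the assembly with relatives' proteins, an E-value of 10 and low-complexity filtering off, or miniprot if introns are likely. Then locate the genes that flank it in relatives.

- A hit without a gene model means it needs annotating by hand and your ORF length cutoff needs checking.
- An intact region without a hit suggests divergence, so search its six-frame translation with a family HMM. Cosine ranking can bury divergent peptides, so if you used it, try Manhattan distance on unnormalized embeddings. That doesn't always help, so check it on a relative's whole genome, excluding self-matches.
- A gap, contig end or frameshift may be an assembly fault, so check the raw reads.

Call it lost only if reads span the region, the gene is deleted or disrupted, and no copy appears elsewhere in the reads.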